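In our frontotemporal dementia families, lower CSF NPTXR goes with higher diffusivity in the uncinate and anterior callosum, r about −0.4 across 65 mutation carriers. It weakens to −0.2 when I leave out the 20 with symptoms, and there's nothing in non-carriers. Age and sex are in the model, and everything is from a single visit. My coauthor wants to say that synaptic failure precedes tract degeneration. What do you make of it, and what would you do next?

The association is plausible, but it doesn't show which change comes first. Synaptic failure first, axonal damage first and parallel decline would all produce it. The weakening suggests that much of it reflects symptomatic carriers being abnormal on both measures. In the remaining 45, r = −0.2 has a 95% interval of roughly −0.47 to +0.10, so an early relationship remains unresolved.

I'd write: "Lower CSF NPTXR was associated with higher frontotemporal tract diffusivity in mutation carriers, with a weaker, inconclusive association before symptom onset."

Next, I'd plot the data by gene and clinical stage, then refit with both as covariates and family as a random effect. Enlarged ventricles could also contribute, since they may dilute NPTXR while CSF contamination raises diffusivity, especially in the callosum. Erode the masks and compare each tract's slope with and without ventricular volume, residualized on intracranial volume. If it shrinks substantially, say the association cannot be separated from ventricular enlargement, which is itself part of the disease. Also check whether the slope survives adjustment for atrophy and, if available, neurofilament light.

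The most useful test of timing with your existing data is to express both markers as age-adjusted z-scores against non-carriers and see which is abnormal in presymptomatic carriers. Low NPTXR with normal diffusivity would be consistent with your coauthor's idea, although the more sensitive measure can simply appear earlier. Be cautious with estimated years to onset, which is unreliable for GRN and C9orf72.

To address order, get repeat CSF and MRI at one to two years, perhaps through GENFI or ALLFTD. Test whether baseline NPTXR predicts diffusivity change and vice versa. If only rescanning is feasible, you can still test the first direction.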